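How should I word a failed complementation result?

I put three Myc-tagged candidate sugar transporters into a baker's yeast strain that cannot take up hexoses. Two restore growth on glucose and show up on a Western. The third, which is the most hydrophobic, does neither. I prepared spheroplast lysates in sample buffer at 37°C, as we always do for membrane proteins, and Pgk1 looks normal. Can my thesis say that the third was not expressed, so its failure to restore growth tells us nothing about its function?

**Best answer:** That sentence isn't justified yet. The third protein could be present but invisible, because 37°C is sometimes still too warm for a very hydrophobic transporter. Neither Pgk1 nor the other candidates can rule that out. If it is present, your discussion must instead consider localisation, activity and substrate preference.

Make new spheroplasts, as the suspected aggregates may never redissolve. Treat the washed pellet with DNase I to stop it turning stringy, then add its own volume of room-temperature 2× Laemmli, ending at 2% SDS and 5% β-mercaptoethanol. Before anything touches the heat block, set half aside at room temperature. Put the rest at 37°C, and wait about 45 minutes. Blot matched amounts next to untagged yeast prepared both ways, and take a long exposure. A specific band counts even if it is weak or runs a fifth to a quarter below prediction.

Nobody can give you good odds, as the evidence is scant. Write "expression unconfirmed" meanwhile. If the unwarmed lane is also blank, proceed to immunofluorescence, extraction and transfer changes, and plasmid and transcript checks.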